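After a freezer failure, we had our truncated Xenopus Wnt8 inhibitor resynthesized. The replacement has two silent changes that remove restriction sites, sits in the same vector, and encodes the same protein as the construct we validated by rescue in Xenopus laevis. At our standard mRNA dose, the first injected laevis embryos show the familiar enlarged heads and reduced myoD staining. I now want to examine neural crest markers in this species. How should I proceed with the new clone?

Phenotypes like these arise when injected mRNA is translated into a shortened Wnt that interferes with the embryo's own signaling. Their strength depends partly on how much of that protein accumulates, which can change sharply with the position of the cut. This becomes a concern when an endpoint is copied onto another species' protein. Human WNT11 and frog Wnt11b, for instance, favor different stopping points, so such a move warrants several nearby truncations, judged by blots and a readout specific to inhibition.

Your replacement encodes exactly the protein you validated, and it is going into the same species. Silent changes alter neither its ending nor any other residue, and the embryos are responding as expected. There is no reason to screen endpoints.

Use the clone at your standard dose. Check each mRNA batch for integrity and concentration, inject one side with a lineage tracer, and compare neural crest markers with the uninjected side and stage-matched siblings. Repeat across independent clutches, and include your usual wild-type rescue to support any new phenotype.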